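**Preparing fragments with two binding motifs**

Anyone judging malaria antibodies by coated beads alone would underrate them. White blood cells engulf live parasites at antibody concentrations far too low to work with beads bearing the parasite's coat protein. The dense natural coat possibly presents that protein better, though handling may contribute. In general, a substitute can contain the right ingredient and still lack the arrangement that makes it effective.

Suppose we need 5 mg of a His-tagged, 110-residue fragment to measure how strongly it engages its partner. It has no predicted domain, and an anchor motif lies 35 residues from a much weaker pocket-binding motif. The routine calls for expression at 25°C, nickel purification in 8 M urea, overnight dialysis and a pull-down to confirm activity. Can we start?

The dialysed fragment, like the bead, is assumed to represent the natural article. Its sequence survives urea, but local structure that probably aligns the motifs may not. We would then underestimate the weak motif's contribution, while the anchor delivered a convincing pull-down. With beads, one adjusts the dose range on moving to parasites. Here the material itself needs changing.

Although the evidence covers only one protein pair, assume neither that such a fragment has no shape to lose nor that dialysis restores it.

1. Lyse cold with lysozyme in 50 mM phosphate, pH 8, 300 mM NaCl and 10 mM imidazole.
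2. Wash with 20 mM imidazole and elute with 250 mM, avoiding denaturants and heat throughout.
3. Measure overall affinity without wash steps.
4. Measure pocket occupancy by competition fluorescence polarization. Investigate a competition constant well above the overall dissociation constant, such as tenfold.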